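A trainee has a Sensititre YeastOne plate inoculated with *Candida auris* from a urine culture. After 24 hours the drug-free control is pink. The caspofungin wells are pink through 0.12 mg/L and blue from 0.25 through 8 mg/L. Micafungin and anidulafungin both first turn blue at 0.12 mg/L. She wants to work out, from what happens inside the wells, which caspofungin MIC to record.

Begin with the source of the signal. Each well receives the same inoculum and a blue indicator, which metabolizing cells turn pink. As the drug concentration rises, growth falls, and total metabolism normally falls with it. The first purple or blue well therefore marks inhibition.

This inference depends on metabolism tracking growth. With caspofungin, inhibited wild-type *C. auris* can sometimes remain active enough to turn the entire row pink. Color then cannot distinguish it from a resistant mutant, and the reader must look for the lowest concentration that reduces visible growth by about 50% relative to the control.

Here, however, the row turns blue. Continuing metabolism has not hidden the endpoint, so the ordinary reading follows. The pink control shows adequate growth, 0.12 mg/L fails to prevent the color change, and 0.25 mg/L prevents it. She should record **a caspofungin MIC of 0.25 mg/L, read by color**.

Because caspofungin alone cannot establish echinocandin resistance, she also records the other two MICs. At 0.12 mg/L, neither exceeds the provisional 0.25 mg/L screening threshold for *FKS1* follow-up.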